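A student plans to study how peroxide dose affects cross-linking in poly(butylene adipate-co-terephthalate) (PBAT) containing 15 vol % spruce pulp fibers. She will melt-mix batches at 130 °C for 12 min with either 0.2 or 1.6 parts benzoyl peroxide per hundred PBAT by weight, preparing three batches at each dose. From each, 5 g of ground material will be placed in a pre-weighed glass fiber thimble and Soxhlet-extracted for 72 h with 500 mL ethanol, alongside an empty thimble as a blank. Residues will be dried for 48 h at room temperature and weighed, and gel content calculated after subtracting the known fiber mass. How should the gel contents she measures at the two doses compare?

A gel measurement only works if the solvent dissolves the chains that are not cross-linked. PBAT dissolves readily in chloroform, but ethanol is a non-solvent, commonly used to precipitate it. The thimble will also stay at or below 78 °C, well short of PBAT's main melting range near 120 °C. Even hundreds of solvent cycles will remove little beyond oligomers and peroxide by-products, and uncatalysed ethanolysis is too slow to help.

Roughly, her 5 g sample contains 0.9 g of fiber and 4.1 g of PBAT, made with either 8 or 65 mg of peroxide. Extractables might total tens of milligrams to about a hundred, whereas she needs grams of soluble polymer to leave. Benzoyl peroxide has a half-life of around a minute or less at 130 °C, so mixing will consume essentially all of it, and the higher dose probably will produce more real gel.

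The fibers could retain some unreacted polymer, but even a tenth of their own mass would add only about two percentage points. That is minor when the whole matrix remains undissolved, with or without fibers. The empty thimble will reveal neither problem.

She should therefore measure apparent gel contents near 100% at both doses, with no meaningful difference in cross-linking detectable. The higher dose could even read slightly lower as its by-products wash out. She should extract with chloroform, dry to constant mass, and include a peroxide-free composite, which should give nearly zero gel after fiber subtraction.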